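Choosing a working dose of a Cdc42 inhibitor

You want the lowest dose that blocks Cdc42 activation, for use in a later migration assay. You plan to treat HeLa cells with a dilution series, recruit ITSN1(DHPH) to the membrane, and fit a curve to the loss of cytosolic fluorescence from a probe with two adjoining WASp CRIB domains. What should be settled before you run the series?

**Likely trouble.** This probe sits on the plasma membrane before stimulation in HeLa cells expressing the activator. Your curve would rest on a probe that has already partly relocated, and a bright rim could be mistaken for a response that the drug failed to block.

**Cause.** The adjoining domains may bind lipids or may be finding Cdc42 that is already active. The fix is the same for both.

**Fix.** Replace the probe with a single WASp CRIB fused to dimericTomato. This partly prevents resting membrane binding and yields around double the response of one domain alone.

**Procedure.** Image each well before and about five minutes after adding 100 nM rapamycin. Reject shape changes using a membrane marker, subtract background, and compute cytosolic depletion as 100 × (1 − after/before). Cells without inhibitor should lose roughly a third of their cytosolic signal. Plot depletion against concentration, and take the lowest dose that brings it down to the level of controls without rapamycin into the migration assay.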